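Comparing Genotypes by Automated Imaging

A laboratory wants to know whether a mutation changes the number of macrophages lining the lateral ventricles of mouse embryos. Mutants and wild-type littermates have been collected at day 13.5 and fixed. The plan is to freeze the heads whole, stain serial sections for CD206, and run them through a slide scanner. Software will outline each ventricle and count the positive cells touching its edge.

A scanner records only what survives preparation. These macrophages cling to an open surface, and in cryosections, even of whole heads, many detach or collect on the glass. Processing littermates together does not guarantee that the error cancels, because loss can be patchy and the mutation may affect adhesion.

The preparation must therefore change. Set each brain in agarose with its ventricles closed and cut vibratome slices of about 500 µm. **Before further handling, drip agarose over every slice to seal the newly opened lumen.** Lay a coverslip on top until the gel sets, then remove it. Stain through the gel for CD206 and the surface marker ZO-1, including Iba1 if there is no reporter.

Replace the scans with confocal stacks taken at evenly labeled depths, clear of the cut faces. Express attached cells per unit surface area, and compare closely matched stages.

Support for this procedure is limited and does not extend to adhesion mutants. Inspect both genotypes for clumps and bare stretches and, where a reporter allows, compare images taken before and after staining.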